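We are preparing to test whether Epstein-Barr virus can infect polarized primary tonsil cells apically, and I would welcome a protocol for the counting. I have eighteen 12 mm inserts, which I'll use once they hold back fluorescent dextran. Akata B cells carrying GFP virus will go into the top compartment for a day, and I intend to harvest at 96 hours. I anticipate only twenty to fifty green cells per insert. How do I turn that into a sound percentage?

Keep the inserts intact and find out where each green cell sits. After this kind of exposure, positives can lie on top of a tonsil monolayer that blocks dextran and has correct junctions. Flow cytometry or a count of the uppermost layer would assign them to the sheet, and with so few positives they could dominate your answer.

1. Keep the dextran test, which remains a valid check of the seal. Allocate four exposed inserts each to 24, 48 and 96 hours, with two unexposed inserts per time.

2. Save the apical washes when you remove the B cells, at medium changes and at harvest. Examine them for GFP-positive, CD45-negative cells.

3. Fix the inserts and stain nuclei, ZO-1 and CD45. Exclude CD45-positive cells as leftover Akata cells.

4. Acquire confocal stacks that begin at the membrane and finish above the highest cell.

5. Hide GFP while you define the monolayer and count its cells.

6. Restore GFP and inspect each positive in XZ and YZ. It is integrated if it shares the ZO-1 belt of its neighbors, and overlying if it is above that belt with monolayer cells below. Otherwise, mark it ambiguous.

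7. Calculate 100 × integrated positives ÷ all integrated cells in the same fields. Tabulate the other two classes separately.

8. Work out where the overlying positives came from. They are probably unpolarized and may have been on top before exposure. However, airway cultures expel cells infected with rhinovirus or measles virus while staying sealed, so check for that here without assuming it. Similar overlying numbers on exposed and unexposed inserts fit a pre-existing population, though rare expulsion remains possible. Positives on top from the start favor an artifact, unless they leave before GFP shows.

If the positives prove to be integrated, you can use flow in later runs to count those not yet shed. If they lie on top, report them separately, and count them toward apical entry when the time course and washes indicate that they began within the sheet.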